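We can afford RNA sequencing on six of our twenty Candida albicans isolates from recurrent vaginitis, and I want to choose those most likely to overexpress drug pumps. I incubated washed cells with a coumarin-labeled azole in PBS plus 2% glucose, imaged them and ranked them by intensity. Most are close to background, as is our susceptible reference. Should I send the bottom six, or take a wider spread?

A coumarin azole can fail to label even susceptible C. albicans in buffer, and glucose does not rescue it. Your reference is dark, so this ranking cannot identify pump overexpressers. Repeat the imaging before spending the sequencing budget.

Grow 1:50 dilutions of overnight cultures in YPAD for two hours, shaking at 30 °C. Add probe to that same medium, trying 1 µM for two hours, and only then wash and mount in PBS. The reference should now show staining, typically of the endoplasmic reticulum.

Use the smallest dose that achieves this, and stagger additions so that all twenty isolates get equal exposure. Cultures left waiting in this active drug may brighten, probably because their membranes become leaky. A pilot time course, preferably against a weaker enantiomer, will show where to stop before that late climb.

Rank on background-subtracted cell intensity averaged over independent runs. Then choose dim isolates that also expel rhodamine 6G when given glucose after starvation. Measure their minimum inhibitory concentrations too, since brightness is no dependable guide to resistance.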